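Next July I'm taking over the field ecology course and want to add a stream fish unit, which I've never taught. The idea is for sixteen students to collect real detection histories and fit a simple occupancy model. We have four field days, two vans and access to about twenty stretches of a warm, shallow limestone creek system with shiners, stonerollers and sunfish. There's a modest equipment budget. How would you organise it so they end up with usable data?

I'd have four teams of four survey all twenty stretches three times each, with one day for training and three for surveys. That is five sites per team per day, so if driving makes it too tight, shorten the reaches before dropping sites or visits.

1. Arrange collecting permits, animal care approval and access months ahead. Scout and trial the sites, choosing a range of sizes and avoiding any likely to dry up.
2. Choose the method before buying gear. With over 1 m of horizontal underwater visibility, snorkelling often detects open-water minnows better than a short seine. That is less certain for your species, so snorkel and then seine a few trial reaches. Seine if it does as well, the water is too shallow or murky, or beginners will need fish in hand to identify them.
3. Buy two masks and snorkels per team, or four seines, about 3 m by 1.2 m with 3 to 5 mm mesh, plus a spare. Each team also needs a tape and a thermometer, plus buckets, an aerator and a viewing box if seining.
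4. Spend day one practising the method, water safety and identification away from the study reaches. Use a photo key to six or eight species, pooling any that students can't reliably separate, because the model assumes no false positives.
5. Flag reaches of about 30 m, ideally several hundred metres apart. Survey on consecutive days so occupancy is unlikely to change, with two teams per van, rotating teams among sites.
6. Fix effort at one 15 minute upstream snorkel pass or four hauls per visit across the available habitats, and hide earlier results from each team. Start early, keep netted fish shaded and aerated, and release them after the last haul.
7. Record each species as 1 or 0, with NA for missed visits, along with team, visibility, depth, width and cover. Enter data every evening.
8. Fit a constant model using occu() in the R package unmarked, then try one covariate at a time, which is about all twenty sites will support.

Choose the species to model afterwards. Stonerollers may turn up everywhere, while something found at roughly half the sites, and sometimes missed there, makes a much better lesson.

If storms cost you a day, two visits still work, with wider intervals. Keep a simulated dataset ready for rehearsing the analysis.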